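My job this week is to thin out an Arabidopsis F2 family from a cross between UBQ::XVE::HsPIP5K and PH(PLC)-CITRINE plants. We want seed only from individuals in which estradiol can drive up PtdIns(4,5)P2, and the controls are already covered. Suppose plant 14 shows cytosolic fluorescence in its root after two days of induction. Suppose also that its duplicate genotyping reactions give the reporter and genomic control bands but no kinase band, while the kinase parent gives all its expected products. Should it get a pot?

Cytosolic PH(PLC) would be a bad reason to reject a plant that carried the kinase. In Arabidopsis carriers, the sensor stays in the root cytosol after induction even when the seedlings turn a great deal of PtdInsP into PtdInsP2. To judge a carrier, I would label its progeny with ³²P, run the lipids on thin-layer plates, and compare induced samples with mock ones.

Plant 14, though, would not have inherited the kinase. The genomic band tells me its DNA amplifies, the parent tells me the kinase primers work, and the duplicates agree. About a quarter of an F2 should lack a single-locus transgene, so this is ordinary segregation. There is no engineered activity for the sensor to overlook, and whatever keeps PH(PLC) off the membrane in carriers has no bearing on the choice. Radiolabeling this plant's offspring or crossing in a PtdIns4P sensor would add nothing.

I'll record it as a reporter-only segregant, discard it as usual, and give the pot to a sibling with both transgenes.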